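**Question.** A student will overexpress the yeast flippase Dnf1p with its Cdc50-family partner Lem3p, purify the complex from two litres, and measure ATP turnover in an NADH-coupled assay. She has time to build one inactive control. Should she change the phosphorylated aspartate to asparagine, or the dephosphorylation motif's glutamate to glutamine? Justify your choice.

**Model answer.** Either control must lose one ability while keeping the rest. Because abilities rest on shared structure, extra losses are common and are easily attributed to the intended one. Thus a mutation that stops the viral RNA-export protein Rev from self-associating also misplaces it in the cell, exaggerating the need for self-association.

Here, abundance must be kept. A poorly produced complex brings fewer attached contaminants, whose missing activity would be wrongly assigned to Dnf1p.

She should choose the glutamate. In the related Drs2p–Cdc50p, the aspartate mutation D560N severely lowers expression and yield of both subunits, for uncertain reasons, while inactive E342Q purifies normally. This is only a precedent for Dnf1p, so she should first blot both subunits in equal amounts of mutant and wild-type membrane protein, then compare pilot yields per litre before scaling up.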